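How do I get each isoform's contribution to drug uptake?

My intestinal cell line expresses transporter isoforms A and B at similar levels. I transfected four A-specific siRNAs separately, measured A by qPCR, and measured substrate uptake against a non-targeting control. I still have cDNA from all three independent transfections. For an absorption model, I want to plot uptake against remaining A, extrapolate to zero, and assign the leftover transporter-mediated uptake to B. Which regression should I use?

That intercept could give B the wrong share, because it assumes B stayed constant. An siRNA matching only A often shifts B reproducibly, upward or downward depending on the siRNA, and usually less than it shifts A. Extra B could conceal A's contribution, while lost B could inflate it.

Before fitting anything, assay B and a shared region in every cDNA. Calculate T for A and S for B as 2^(−ΔΔCt), then T/S. For illustration, T = 0.3 gives a ratio of 0.25 if S = 1.2, but about 0.43 if S = 0.7. With equal starting abundance, the shared region should approximate 0.5T + 0.5S. Trust shifts that recur and exceed the variation between independent control transfections. The evidence covers too few genes to supply a correction factor.

Now plot uptake against T, S and T/S, treating equal falls as whole-gene knockdown. A's role is best supported if uptake drops whichever way B moves and B knockdown gives a different result. Otherwise, B or off-target effects remain possible explanations. Check protein levels before assigning numerical shares.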